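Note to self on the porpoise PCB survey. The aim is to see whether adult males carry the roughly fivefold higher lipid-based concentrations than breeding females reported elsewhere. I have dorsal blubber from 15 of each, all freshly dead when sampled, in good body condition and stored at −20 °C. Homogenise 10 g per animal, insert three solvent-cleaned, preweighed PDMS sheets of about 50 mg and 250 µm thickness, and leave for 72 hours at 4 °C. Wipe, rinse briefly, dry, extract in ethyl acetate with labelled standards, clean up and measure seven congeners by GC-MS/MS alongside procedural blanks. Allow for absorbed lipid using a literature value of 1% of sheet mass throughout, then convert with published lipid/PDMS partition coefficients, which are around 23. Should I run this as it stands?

The fixed lipid allowance looks like the weakest point, so we should see how much it can move the answer. With a partition coefficient of 23, each gram of PDMS holds as much PCB as about 0.043 g of lipid. Absorbed lipid at 1% adds 0.010 g, making 0.053 g. If the true uptake were 0.5% or 2%, we would be about 9% low or 19% high. An error shared by both sexes cancels in the ratio, and even if the sexes sat at those opposite extremes, the ratio would shift by only about 1.3 times. That could neither create nor hide a fivefold difference. Error in the published coefficients likewise largely cancels when we compare each congener between sexes.

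Next we should ask whether the sheets equilibrate at 4 °C without stirring. Lean tissue can be slow because the material beside the sheet becomes depleted, but homogenised blubber puts abundant oil directly against it. PCBs typically diffuse through PDMS this thin within hours, so 72 hours leaves a good margin for the cold. We will not exhaust the sample either, since 150 mg of PDMS has the capacity of about 8 mg of lipid, including the allowance, against several grams in the jar.

Oil left on the surface would inflate the readings, but wiping and rinsing address that, and the three sheets will expose erratic cleaning. Porpoise PCB concentrations are typically far above the detection limits of this method, and we have labelled standards and blanks for losses and contamination. Decomposition and starvation could distort concentrations, but our animals were fresh and in good condition, and PCBs are stable frozen. Individuals will vary with age and breeding history, yet 15 per group should resolve a fivefold contrast on a log scale with ordinary scatter.

Yes, we should run it as it stands. I am confident that it can show whether a difference of about that size is present.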